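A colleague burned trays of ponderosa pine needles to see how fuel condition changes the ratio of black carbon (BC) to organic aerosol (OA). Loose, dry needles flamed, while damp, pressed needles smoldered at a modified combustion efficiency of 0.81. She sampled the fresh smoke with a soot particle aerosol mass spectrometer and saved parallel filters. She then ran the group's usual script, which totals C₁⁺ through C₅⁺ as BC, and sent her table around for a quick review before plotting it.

The table probably makes the damp needles look too sooty, which would understate the contrast between the fuel beds. In smoldering smoke, about nine tenths of the cluster signal can lie at C₅⁺ and above, apparently because the laser chars organics. C₅⁺ is the worst offender, and the script includes it. Subtracting laser-off spectra would leave that excess untouched.

She should rerun both fuel beds with BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), using nitrate-equivalent signals and her collection efficiency, CE. The relative ionization efficiency, RIE, needs recalculating for these four ions, and C₁⁺ should be scaled from C₃⁺ by the calibrant's ratio. Her OA must come from the matching laser-on intervals.

Because this cutoff has had little testing, she should also send the filters for thermal-optical analysis of elemental and organic carbon (EC and OC). Once OC is corrected for adsorbed vapor, EC/(1.8 × OC) should be close to her revised BC/OA for both beds. Agreement would support the ratio, although it would not establish absolute BC mass.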